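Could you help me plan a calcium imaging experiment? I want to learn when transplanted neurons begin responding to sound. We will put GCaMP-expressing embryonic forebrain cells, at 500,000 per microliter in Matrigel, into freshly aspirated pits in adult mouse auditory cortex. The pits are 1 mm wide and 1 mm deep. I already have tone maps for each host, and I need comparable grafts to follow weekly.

Most people would begin with 50% Matrigel to keep the imaging field firm. Yet even one-third or one-quarter Matrigel can produce uneven grafts with gaps against the host, which could masquerade as slow functional integration.

Begin instead with 1 part Matrigel to 4 parts medium. At around 2 mg/mL it falls below firm-gel guidance, but it sets in these densely filled pits.

Note your lot's concentration and resuspend cold, keeping the carrier's VEGF (20 ng/mL) and methylprednisolone constant. Rinse until bleeding stops. Add π × radius² × depth, here 0.79 µL, plus about 0.5 µL as fluid soaks away. Allow 10-30 minutes for gelation before closing the window.

The evidence is slim and laboratories disagree, so first try 1:3, 1:4 and 1:5 in spare hosts. Assess size, reproducibility, cell distribution and edge contact at two weeks. Compare vessels with the opposite cortex too, as 1:5 may trade size for blood supply. Address gaps by trying further dilution first. Then graft your mapped mice with one fixed recipe and start weekly imaging.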